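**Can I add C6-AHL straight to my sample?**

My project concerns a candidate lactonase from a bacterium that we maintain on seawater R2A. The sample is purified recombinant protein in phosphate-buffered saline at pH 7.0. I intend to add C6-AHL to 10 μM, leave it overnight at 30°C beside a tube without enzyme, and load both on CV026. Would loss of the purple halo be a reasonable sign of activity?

**Best answer**

Yes, add it directly.

The time to worry is when the signal spends a day in R2A or casamino acids medium made with 75% seawater. Those media can do away with the CV026 halo even when they contain no cells, so a screen run in them can flag every strain. People in that position should transfer pelleted cells to buffer for the incubation.

Your reaction contains purified protein in neutral buffer. The R2A on which the source organism lives never touches the signal or the biosensor, so it cannot affect your result. There is also no growing culture to push the pH upward.

Make the enzyme-free tube from the same batch of buffer, give both tubes 10 μM C6-AHL, and incubate them together. Then load equal volumes into replicate wells on the same CV026 plate. As in any such assay, the enzyme-free sample needs to give a strong halo. If it does and the enzyme sample gives none, record the preparation as active and move on to characterizing the reaction.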